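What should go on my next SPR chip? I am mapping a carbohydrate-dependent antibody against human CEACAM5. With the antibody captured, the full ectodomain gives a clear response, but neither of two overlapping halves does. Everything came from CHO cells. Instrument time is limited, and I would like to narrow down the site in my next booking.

Keep the chip setup and inject each single domain, with the ectodomain as your reference. Whatever the instrument, a large piece can fail while a domain within it binds strongly, even when both are CHO products. Precedents are few, so test them all.

Any responder is only a lead, as it may display glycans irrelevant to the complete protein. Make one mutant per N-linked site, covering complex glycans too, and compare responses at matched concentrations and capture levels. Assign the site only after candidate knockouts, single or combined, also reduce ectodomain binding.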